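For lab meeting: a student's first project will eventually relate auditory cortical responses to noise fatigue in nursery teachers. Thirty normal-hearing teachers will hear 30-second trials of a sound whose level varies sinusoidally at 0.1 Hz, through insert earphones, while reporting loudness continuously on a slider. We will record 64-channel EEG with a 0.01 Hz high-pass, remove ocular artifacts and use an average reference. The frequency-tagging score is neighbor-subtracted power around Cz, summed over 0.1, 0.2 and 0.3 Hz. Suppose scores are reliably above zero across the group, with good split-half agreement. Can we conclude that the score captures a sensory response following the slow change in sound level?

Your result would show that something in the EEG repeats reliably at the stimulus period. To call it sensory, you need to exclude other things that repeat every ten seconds.

Several technical worries are reasonably covered. The 0.01 Hz high-pass preserves 0.1 Hz, insert earphones limit electromagnetic pickup, and you are removing ocular artifacts. Slow drift is less neatly handled. A 30-second trial gives bins 0.033 Hz apart, and neighbor subtraction on a steeply curved background need not average to zero. That makes zero an imperfect reference, but even an unquestionable peak would leave a larger problem.

Your teachers are moving a slider in time with the sound. Movement preparation, execution and somatosensory feedback all generate slow potentials around Cz, which lies close to the supplementary motor and sensorimotor areas. Slider position follows the 0.1 Hz cycle, while speed and reversals recur twice per cycle, at 0.2 Hz. Uneven tracking adds further harmonics. The task can therefore produce power at the frequencies and electrodes you are scoring even if auditory cortex contributes nothing.

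Neighbor subtraction preserves that activity because it is just as frequency-specific as an auditory response. Average referencing does not remove a focal central source. Good split-half agreement is equally expected from consistent tracking, and thirty participants doing the same task will share the confound. Regressing out the slider trace would not settle it either, since the trace is nearly collinear with sound level. This matters for the eventual project, because fatigue could change how teachers track and so masquerade as altered auditory responsiveness.

So no, you cannot yet conclude that the score is sensory, as there is a substantial risk that it reflects the tracking movement. Record the same sounds in blocks without the slider, preferably before participants learn to track them, and collect loudness ratings separately. A response that remains phase-locked to the sound in those blocks would support the sensory reading and be the one to relate to fatigue.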